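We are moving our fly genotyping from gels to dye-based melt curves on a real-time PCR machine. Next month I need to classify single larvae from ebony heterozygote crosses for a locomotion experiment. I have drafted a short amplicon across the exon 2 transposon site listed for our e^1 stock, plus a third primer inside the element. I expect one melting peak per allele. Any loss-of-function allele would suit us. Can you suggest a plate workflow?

Start with a few wells of dark homozygous adults, using only the flanking pair. Your design assumes that they lack the normal amplicon, yet e^1 can produce it. If they match wild type, abandon this target. Even with a working junction primer, homozygotes would show both peaks and pass as heterozygotes. Other groups' findings are mixed, so run this check on your own flies.

Given your freedom of allele, I recommend e^11, which has a confirmed deletion of about 500 bp. Locate it with overlapping PCRs and sequence the shortened fragment. Then design one short amplicon inside the deleted region to report the normal allele, and another across the deletion junction to report the mutant. Keep extension short, and choose products with distinct melting temperatures.

Validate the peaks against a gel using all three known genotypes, especially single heterozygous larvae. Intercross calls should approach 1:2:1.

Outcross for about six generations before measuring locomotion. To verify the stock, use a western blot rather than this machine, because e^11 has elevated ebony mRNA but no detectable protein.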